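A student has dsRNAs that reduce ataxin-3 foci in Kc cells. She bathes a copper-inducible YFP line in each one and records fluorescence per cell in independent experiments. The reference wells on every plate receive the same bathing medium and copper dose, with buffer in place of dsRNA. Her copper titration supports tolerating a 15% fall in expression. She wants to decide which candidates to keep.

**1. What is the usual filter, and when does it fail?**

One keeps candidates whose signal is close to the reference. This can fail when the reference contains a foreign-gene dsRNA, which may silence a host gene by chance and depress the reporter. Candidates that depress it equally then appear inactive. With a reference at a fraction c of normal and a tolerance t, losses up to 1 − c(1 − t) pass. Such a reference needs checking against untreated cells and an unrelated dsRNA.

**2. Can that happen on these plates?**

No. Her reference wells received buffer, so they contain no sequence that could silence anything. They already show expression under the same handling and induction. Thus c is 1, and her 15% tolerance means a 15% loss.

**3. How should she proceed?**

She should divide each candidate's background-subtracted intensity by its plate's reference and keep those at 0.85 or above, repeating borderline measurements. No correction is needed. She then confirms the survivors with non-overlapping dsRNAs and ranks them by remaining expression change.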